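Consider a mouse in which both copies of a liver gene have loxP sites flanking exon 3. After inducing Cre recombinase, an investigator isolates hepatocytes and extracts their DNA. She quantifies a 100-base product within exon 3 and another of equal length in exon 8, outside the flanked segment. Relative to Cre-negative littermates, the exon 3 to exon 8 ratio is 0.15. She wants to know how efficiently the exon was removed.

Before trusting a small amplicon, ask whether the event could happen without touching it. When breakpoints vary across kilobases, as in papillomavirus integration, it often can. One must then span the whole region with 1–2 kb amplicons and look for a fall in any of them.

Cre, however, recombines at the two loxP sites, and her target lies between them. Each excision removes that target from the chromosome, so there is no unexamined region to worry about. She should apply the standard formula, one minus the normalized ratio, and report approximately 85% excision.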